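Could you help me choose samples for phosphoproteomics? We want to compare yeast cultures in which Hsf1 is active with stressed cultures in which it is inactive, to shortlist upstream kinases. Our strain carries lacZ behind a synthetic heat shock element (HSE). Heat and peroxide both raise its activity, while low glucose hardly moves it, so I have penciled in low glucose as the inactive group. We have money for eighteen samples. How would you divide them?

Settle the group labels before dividing the samples. HSE-lacZ can stay nearly flat during starvation that induces tagged Hsp26 and Btn2. If Hsf1 is active in your comparison group, you could subtract away the phosphorylation you want. Those tagged proteins can in turn miss peroxide, so insisting on agreement might leave you with heat alone. Findings vary among labs and the evidence is slim, so test this in your strain as follows.

First, add separate strains with GFP fused to HSP26 and BTN2 at their own loci. Quantify them on blots against actin, and express lacZ activity per milligram of protein.

Second, work between OD600 0.2 and 0.8, since heat induction declines in denser cultures and basal Hsp26 is high in stationary phase. Check each strain with a 20-minute shift from 30°C to 42°C, which vouches only for its heat response.

Third, put most of your effort into exposing all three strains to every proposed stress over a range of doses and times. Include millimolar peroxide, starting around 3 mM for 30 minutes. Sample 0.05% and 2% glucose over several hours, and replicate well, because any induction will probably be slight. Give controls the same medium change, which itself affects responsiveness.

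Fourth, tabulate treated-to-mock ratios and note which reporters reliably follow each stress. Any one responder makes a condition a candidate. Three flat reporters justify only the label "not detected."

Fifth, mutate the HSEs in each responding promoter. Induction that persists may come from factors such as Msn2 or Yap1.

Now allocate the eighteen samples as three stresses and their three mocks, in triplicate, labeled according to those results.

Finally, when you delete shortlisted kinases, build the panel in each mutant and score each stress with its own qualified reporter. Confirm reporter function with another stress, remembering that some deletions abolish the heat response.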